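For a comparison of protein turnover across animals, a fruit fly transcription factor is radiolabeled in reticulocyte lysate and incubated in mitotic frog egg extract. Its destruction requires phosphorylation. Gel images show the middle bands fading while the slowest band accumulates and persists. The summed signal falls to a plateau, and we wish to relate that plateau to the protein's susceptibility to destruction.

Take a simple model in which a molecule crosses n vulnerable phosphorylation states before reaching a protected one. In each, it gains another phosphate at rate k or is destroyed at rate d. It survives one step with probability p = k/(k + d), so the plateau is pⁿ.

If lysate kinases have already carried it past m of those states, the plateau becomes pⁿ⁻ᵐ, which is larger. Reading the untreated plateau therefore mixes susceptibility with translation history.

To separate them, reset m to zero. Expose part of the translation to alkaline phosphatase beads for 30 minutes at 37°C, with enough beads to collapse the bands to the fastest form. Run this portion and an untreated one through desalting spin columns, so that no enzyme beads reach the extract. Assay both in one extract with equal lysate fractions, calculating F(t) = total band signal at t / total at zero.

The untreated plateau minus the treated plateau estimates the bias, and a plain-bead control checks for handling effects. Support for this mechanism comes from only one protein, so omit the treatment if your curves coincide.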